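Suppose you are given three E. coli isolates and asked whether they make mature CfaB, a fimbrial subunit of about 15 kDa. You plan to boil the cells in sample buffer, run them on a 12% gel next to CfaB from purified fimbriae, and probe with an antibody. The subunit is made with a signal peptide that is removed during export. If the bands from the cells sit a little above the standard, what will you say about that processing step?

Many of you will want to say that the signal peptide is still attached. But CfaB in E. coli whole-cell lysate consistently runs above purified CfaB. Put the purified, mature protein into lysate and it also moves up, to about the position of the native band. Something in the sample slows it, although the mechanism is unsettled. Your comparison changed the protein's surroundings along with its source, so it cannot answer a question about processing.

Give the standard the same surroundings. Take a lysate that lacks CfaB, so that you know the band you see is the one you added, and match its buffer and cell density to your isolates. Add enough purified CfaB for 500 ng in the lane. Next to it, run 500 ng alone, and then the negative lysate alone to show background bands. Mix everything 1:1 with 2x Laemmli buffer and load equal volumes.

A retained signal peptide adds real mass, so that gap would survive mixing. Expect instead that your three bands will line up with the mixture, and when they do, report them as migrating like mature CfaB.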